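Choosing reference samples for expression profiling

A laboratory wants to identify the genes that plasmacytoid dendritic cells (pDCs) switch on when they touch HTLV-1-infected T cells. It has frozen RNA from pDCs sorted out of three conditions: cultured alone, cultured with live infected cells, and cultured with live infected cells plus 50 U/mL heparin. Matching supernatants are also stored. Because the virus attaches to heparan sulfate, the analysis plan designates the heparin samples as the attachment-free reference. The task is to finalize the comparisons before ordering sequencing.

The heparin was added to intact infected cells, whose virions sit in a surface matrix called viral biofilm. Embedded virions are probably shielded from competition, while heparin's long, charged chains may bridge the matrix and the pDC. Expect these samples to reflect more contact and more interferon. Using them as an attachment-free reference could make contact-induced genes appear repressed.

Validate the conditions before sequencing.

1. Assay type I interferon in the stored supernatants, comparing within each donor and infected line.
2. With fresh pDCs, confirm contact dependence using infected-cell supernatant and a 0.4 µm transwell. Give a soluble TLR7 agonist with and without heparin to check responsiveness.
3. Co-culture about 20,000 cells of each type across a heparin titration, and measure interferon at 20–24 hours. Include the envelope's receptor-binding domain as the inhibition control.
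4. Run parallel low-adherence plates with fluorescent infected cells. At 4–5 hours, harvest gently, fix, and stain for CD123. Acquire about 8,000 events by imaging flow cytometry and verify pairs in the images.
5. At a constant input ratio, calculate conjugates / (conjugates + single pDCs + single infected cells).
6. Repeat the stimulation using biofilm isolated without heparin, since its presence during extraction may loosen the matrix. An increase here means that cell pairing is not the whole explanation.
7. Measure transmission to reporter T cells separately, because it can stay unchanged while sensing rises.

More conjugates and more interferon with an unchanged agonist response support an adhesion effect. In that case, analyze heparin as a treatment in its own right. Build the contact comparison from new, donor-matched direct and transwell cultures.

The evidence for enhancement is limited and bridging is inferred, so the titration must establish how large the effect is in these cells.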